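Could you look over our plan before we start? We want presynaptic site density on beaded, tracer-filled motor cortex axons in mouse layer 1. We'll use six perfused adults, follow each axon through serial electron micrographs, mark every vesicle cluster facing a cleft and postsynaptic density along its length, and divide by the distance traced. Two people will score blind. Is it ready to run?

Counting along a beaded axon made me pause, because objects recognised by silhouette get mixed up with anything similarly shaped. In pollen viability assays, for instance, stained blobs that are probably expelled cytoplasm can be tallied as living grains.

That mistake requires shape to decide what gets counted. If you were scoring swellings, you could include some that hold only mitochondria, while overlooking synapses on the thin shaft. Labs get mixed results on how much this matters, so anyone counting that way should check both errors in their own pathway.

Your criterion, however, is the synaptic machinery itself, sought along the whole axon. An empty swelling earns no mark, and a synapse between swellings earns one. You therefore need no varicosity correction. Go ahead, divide the marked sites by traced length, and report that as presynaptic site density.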